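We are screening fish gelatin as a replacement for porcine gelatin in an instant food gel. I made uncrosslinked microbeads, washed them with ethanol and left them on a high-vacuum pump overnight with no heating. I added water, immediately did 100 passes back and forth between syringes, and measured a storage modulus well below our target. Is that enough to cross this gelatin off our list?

Rejecting it now could blame the gelatin for something the drying did. High vacuum can slow bead hydration even without heat, and beads only stick under shear once their surfaces are hydrated.

Rest your powder in water for 60 minutes before mixing, and compare that with immediate mixing, in triplicate. Use 400 mg per 1.6 mL and 100 cycles at one per second, keeping bead size, trapped air and temperature equal. Measure straight afterwards at 1 Hz and 0.5% strain. If the rest restores stiffness, hydration was holding you back.

Since your product must be instant, dry the next batch in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Seal it at stable mass without using the pump. Look for a 20 µL droplet to soak in within about a second.

This behaviour is known only from one porcine gelatin, so those checks matter for yours. Some fish gelatins also melt below the usual 25 °C test temperature, which soaking will not fix.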